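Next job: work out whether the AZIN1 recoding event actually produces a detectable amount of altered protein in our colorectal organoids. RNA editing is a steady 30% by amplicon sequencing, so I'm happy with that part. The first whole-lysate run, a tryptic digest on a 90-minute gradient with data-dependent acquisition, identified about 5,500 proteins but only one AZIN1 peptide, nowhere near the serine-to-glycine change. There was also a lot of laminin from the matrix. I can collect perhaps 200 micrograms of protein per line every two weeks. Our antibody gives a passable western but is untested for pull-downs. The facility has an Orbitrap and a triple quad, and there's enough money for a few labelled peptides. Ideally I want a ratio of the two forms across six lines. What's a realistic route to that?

I'd use targeted parallel reaction monitoring (PRM) on the Orbitrap, probably after enrichment.

1. Digest both forms in silico. Trypsin leaves residue 367 in an impractically long peptide, so compare Glu-C and chymotrypsin.
2. Overexpress each form in HEK293T cells to choose peptides, compare digestion yields and test your antibody's pull-down of both.
3. Buy the two quantified heavy peptides and establish quantification limits.
4. Remove matrix with cold recovery solution, then immunoprecipitate from about 0.5 to 1 mg pooled from your best-expressing line.
5. Spike in standards and compare the heavy-normalized amounts before expanding to six lines in triplicate.

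If the pull-down fails, try a gel slice around 50 kDa or high-pH fractionation. Should only the unedited form appear, report an upper limit for the ratio.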